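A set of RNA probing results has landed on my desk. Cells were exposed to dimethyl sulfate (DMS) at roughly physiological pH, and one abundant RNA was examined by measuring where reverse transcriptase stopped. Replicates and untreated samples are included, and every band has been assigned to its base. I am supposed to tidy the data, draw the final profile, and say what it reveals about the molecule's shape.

What should tidying remove? Only A and C belong in my folding restraints, but applying that filter to the profile would hide something useful. A uridine that repeatedly stops the enzyme after DMS may really be pseudouridine. Sequence alone can't distinguish them, and I could easily mistake different chemistry for a different shape.

So my first pass will list U and G signals consistently above background and put them on a separate track. I'll check the uridines against modification annotations. Because the connection rests on little evidence, with conflicting experience elsewhere, I also want a direct test.

That means reacting RNA from untreated cells with the carbodiimide CMCT, stripping ordinary G and U adducts with alkali, and finding stops that are missing when CMCT is omitted. Where these coincide with DMS bands, accessible pseudouridine is likely. Where only DMS gives a band, I can consider an unusual environment.

If nobody can run the test, I'll report both explanations. I won't describe quiet uridines as paired or unmodified, since protected pseudouridines can be quiet too.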